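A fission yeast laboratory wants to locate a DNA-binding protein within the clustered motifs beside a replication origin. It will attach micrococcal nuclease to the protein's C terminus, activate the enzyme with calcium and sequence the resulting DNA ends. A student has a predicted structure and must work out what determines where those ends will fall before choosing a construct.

Each read end records the nuclease touching DNA. Contact requires, roughly, that the gap from the last rigidly held residue to DNA be no greater than tail reach + linker reach + enzyme size. When a flexible tail dominates that sum, shortening the linker barely moves cuts. When the gap is large, shortening can abolish them. Therefore, keep the established linker of about 33 residues, including triple FLAG, and try the opposite terminus to change the pattern. This model is plausible but unproven, so compare calcium-dependent cleavage by any shorter construct with the long version.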